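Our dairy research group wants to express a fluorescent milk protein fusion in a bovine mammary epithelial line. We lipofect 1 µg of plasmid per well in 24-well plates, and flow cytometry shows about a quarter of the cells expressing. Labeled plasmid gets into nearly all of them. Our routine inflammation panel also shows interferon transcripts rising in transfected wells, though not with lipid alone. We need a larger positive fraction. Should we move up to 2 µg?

The percentage of expressing cells can fall as the plasmid dose rises. In cells that sense foreign DNA strongly, surplus plasmid probably triggers defenses that suppress expression. Your cells take up DNA well and induce interferon, so try going down.

1. Prepare triplicate wells with 1, 0.5, 0.25, 0.1 and 0.05 µg. Include the bottom doses, since the optimum could be tenfold below yours.
2. Give every well your current lipid volume, however unusual the ratio becomes.
3. Leave out filler DNA. Empty vector is foreign too and might undo the gain, although that is untested.
4. Record positive fraction, brightness and live count at 24 and 48 hours. Adopt the smallest dose on the plateau of percent positive, provided the fusion is bright enough.
5. Repeat the interferon measurements across doses with your lipid-only control. Downstream antiviral genes can stay induced even at low doses, making them poor guides.

The evidence comes from one human line, so this plate must settle whether yours benefits. Any improvement could also reflect better complexes at the higher lipid-to-DNA ratio.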